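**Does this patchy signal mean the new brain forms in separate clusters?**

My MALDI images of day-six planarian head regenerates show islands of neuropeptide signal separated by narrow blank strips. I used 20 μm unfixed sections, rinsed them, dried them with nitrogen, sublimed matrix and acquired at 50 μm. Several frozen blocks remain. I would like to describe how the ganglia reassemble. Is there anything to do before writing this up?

Calling those islands clusters could turn drying cracks into anatomy. Rinsed, unfixed planarian tissue can fracture under nitrogen on a scale that your pixels pick up, and delicate regenerating regions may be lost. Overlay an optical image to see whether the strips follow fissures.

Then cut fresh sections and dry them supercritically. A desiccator is no cure, because it retains the liquid–gas boundary that probably does the damage.

Photograph each section, then give it 10 s in ice-cold 150 mM ammonium acetate and 30 s in pure isopropanol. **Keep it wet** until it is under about 10 ml of isopropanol in a critical point dryer. Run in bone-dry liquid CO₂ slowly for 90 s and normally for 30 s. Purge for 4 min, or longer if solvent lingers. After another 4 min above 1200 psi and 31 °C, ease down to 550 psi while warm and vent.

This reduces cracking, although the improvement is unquantified and some tissue may still detach. Photograph again, and trust clusters only where the tissue is continuous and nuclear-stained neighboring sections support the anatomy.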